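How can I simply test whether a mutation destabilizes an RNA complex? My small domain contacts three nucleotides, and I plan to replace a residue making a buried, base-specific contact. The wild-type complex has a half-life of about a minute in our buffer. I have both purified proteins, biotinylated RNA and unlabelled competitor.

One-point comparisons can mislead when a fraction of normal function gives the whole response. Mycobacteria, for example, can grow normally in amoebae with undetectable EsxA protein, probably needing very little. Similarly, a long, tight RNA channel can lose a backbone contact yet pull down well, probably because it has grip to spare. Results vary between labs, so people with such proteins should check by titration.

Your small interface has no such margin. Without rebinding, a minute of washing already removes half the wild type. Doubling the dissociation rate leaves a quarter, and losing a buried contact may do much more.

Use a standard pulldown, wash both samples for a minute with competitor present, and compare bands normalized to input.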